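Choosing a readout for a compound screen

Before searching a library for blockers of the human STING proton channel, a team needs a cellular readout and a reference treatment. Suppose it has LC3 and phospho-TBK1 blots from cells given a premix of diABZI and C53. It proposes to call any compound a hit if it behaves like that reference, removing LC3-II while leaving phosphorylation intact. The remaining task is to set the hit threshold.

A threshold based on this reference could reward compounds that merely stop transport. Premixed C53 can arrest STING in puncta upstream of the Golgi, where it still drives TBK1 phosphorylation. Since most LC3 lipidation happens on post-Golgi vesicles, the arrest is enough to produce the desired blot pattern. Not every laboratory sees it, so examine premix-treated screening cells under the microscope.

Rebuild the reference before choosing any cutoff. Stain agonist-treated cells for STING, GM130 and LC3 at half-hour intervals from zero to two hours. Find when the share of STING intensity on the Golgi is highest and LC3 puncta are still absent. In subsequent runs, start with diABZI alone, introduce C53 at that moment and lyse at two hours. Run each compound alone and the premix for comparison.

Accept the new reference once confocal images show STING passing through the Golgi and lyso-pHluorin imaging shows that vesicle deacidification is suppressed. Dose library compounds on the same schedule, and check trafficking for each hit. Even then, drug effects beyond the channel remain possible.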